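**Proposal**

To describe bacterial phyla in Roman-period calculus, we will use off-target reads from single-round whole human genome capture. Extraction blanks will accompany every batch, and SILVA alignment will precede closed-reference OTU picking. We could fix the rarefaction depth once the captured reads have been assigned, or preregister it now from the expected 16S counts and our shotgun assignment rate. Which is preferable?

**Review**

Reagent contamination is the customary objection, but the blanks provide for detecting it under either option.

What separates the options is that one fixes a cutoff using a pass rate from differently treated material. When treatment alters that rate, sound samples can miss the cutoff even though their raw counts look normal. Here the shotgun rate would probably set the rarefaction depth too high, and usable individuals would be discarded as poorly preserved.

Take the first option. Capture can leave the 16S proportion intact and human content below 1% while roughly halving the share of calculus 16S reads that reach an OTU. Why it does so is unknown. Allow about twice the shotgun sequencing depth, subject to a duplication check, and preregister the rule that rarefaction will follow assigned counts. Sequence several libraries without capture as well, and compare each pair at equal depth. Their phylum proportions should be similar with as few as roughly 1,700 assigned reads each.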